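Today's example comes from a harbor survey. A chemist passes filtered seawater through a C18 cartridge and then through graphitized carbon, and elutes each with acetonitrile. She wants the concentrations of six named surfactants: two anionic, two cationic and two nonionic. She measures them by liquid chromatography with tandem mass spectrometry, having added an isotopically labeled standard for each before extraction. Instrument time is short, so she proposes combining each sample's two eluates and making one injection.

Should we let her? Think about when combining these eluates causes trouble. C18 mainly collects anionics and nonionics, while carbon mainly collects cationics and nonionics. That partial separation is valuable if you finish with dye assays. Anionics hide cationics, probably by pairing with them so that the dye cannot bind, and cationics add color in the cobalt thiocyanate assay for nonionics. With dyes, therefore, you run all three assays on each extract and add the results afterwards.

Now look at her detector. She identifies each compound by its retention time and mass transitions. Nothing in that measurement depends on binding a dye, so those interferences give her no reason to keep two vials.

She can go ahead. She combines the eluates, evaporates them, redissolves the residue in a known volume and quantifies each compound against its labeled standard. She runs the blanks and the recovery and ion suppression checks that belong to any such analysis, and she reports the concentrations in the original seawater. One injection per sample is a sound choice.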